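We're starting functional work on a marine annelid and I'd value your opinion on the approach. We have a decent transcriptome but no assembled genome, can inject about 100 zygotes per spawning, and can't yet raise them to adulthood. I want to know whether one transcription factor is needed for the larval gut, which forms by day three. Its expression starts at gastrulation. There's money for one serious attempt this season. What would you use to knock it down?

My choice would be two nonoverlapping translation-blocking morpholinos. They can be designed from a transcriptome, usually last through three days, and have worked in Capitella and Platynereis. Splice blockers need intron boundaries, and RNAi is too unpredictable in an untested embryo for your only attempt. Allow roughly $1,200 to $1,500, including a standard control oligo.

Before ordering, confirm the start codon and sequence the 5′ end from several of your adults, using RACE if the contig is incomplete. Wild marine populations are often polymorphic enough to defeat an oligo. Put one across the AUG and the other in the nearby UTR, avoiding any spliced leader shared with other transcripts.

Practise with fluorescent dextran, then use the first spawnings to try about 0.1, 0.3 and 0.8 mM in the needle, injecting a few percent of egg volume. Take the lowest effective dose and split each later spawning between the two oligos and the control, over at least three spawnings. Keep uninjected siblings and score only tracer-positive larvae.

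Get your readout working beforehand, ideally phalloidin and a nuclear stain plus in situs for an early endoderm marker and a differentiated gut marker. Score blind at day three and again at day five to separate failure from delay, checking that ciliary bands and swimming are normal. The same gut defect from both oligos is your main evidence. Rescue with a resistant mRNA would strengthen it, although early expression of a transcription factor can itself disrupt development. A target-site GFP reporter shows that the oligos can block, but won't prove endogenous knockdown, so interpret a negative cautiously. An oligo that happens to span an exon junction or sit in an internal exon may also disrupt splicing, so before attributing a defect to blocked translation, compare morphants and controls by RT-PCR across the 5′ region for a retained intron or skipped exon.

F0 CRISPR with three guides would be better if Cas9 already works in your species, or if the 5′ end proves too variable. It needs neither adults nor an assembly, just sequenced genomic amplicons around the DNA-binding domain, but mosaicism and optimisation make it the riskier first attempt with so few embryos.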